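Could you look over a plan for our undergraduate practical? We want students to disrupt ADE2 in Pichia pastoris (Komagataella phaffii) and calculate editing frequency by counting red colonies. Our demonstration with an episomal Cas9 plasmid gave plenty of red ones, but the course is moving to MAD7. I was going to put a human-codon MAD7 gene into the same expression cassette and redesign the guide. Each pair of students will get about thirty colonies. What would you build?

The usual move is to keep the Cas9 cassette's SV40 nuclear localization signal, but with human-codon MAD7 that generally produces few mutants or none. Many students could end up with entirely white plates.

Use the signal from K. phaffii Set7 in its place. Remove the stop codon from full-length MAD7, add the Set7 signal in frame, and finish with a stop. Pair it with an exact coding sequence already shown to work with that signal, and forbid the supplier to alter it. "Human-optimized" describes many different genes, whose editing rates with Set7 range from modest to very high. If no validated version is available, try several, or use the developer's E. coli-optimized gene with Set7.

This advice rests mostly on one locus and vector, so rehearse before term. Target GUT1, check 40–70 random colonies for poor growth on glycerol, and sequence a few. Next, test several ADE2 guides and measure the red fraction, p. A pair's chance of seeing at least one red colony is then 1 − (1 − p)^30.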